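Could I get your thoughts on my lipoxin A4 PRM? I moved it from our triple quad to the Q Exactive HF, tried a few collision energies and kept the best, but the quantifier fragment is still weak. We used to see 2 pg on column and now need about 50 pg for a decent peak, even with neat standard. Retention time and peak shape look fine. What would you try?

My best bet is that you aren't collecting enough ions per scan. Check the injection times across a low standard's peak. If they sit at the maximum, try 60,000 resolution, a 110 ms maximum and an AGC target of 2e5, scheduling targets to keep about ten points per peak. If filling stops early, raise the target or look for background ions in the isolation window, which should be about 1.5 to 2 m/z.

Next, the precursor may be getting lost in the source, since settings rarely transfer between instruments. Tee standard into your LC flow and maximise m/z 351.218 while watching the water loss at 333.207. Try capillary temperatures of 250 to 320 °C and S-lens RF levels of 40 to 70.

Also check the measured mass of your quantifier, presumably 115.040. A 5 ppm window can miss it if the low end has drifted, so re-extract at 20 ppm and recalibrate in negative mode if the peak returns.

The quickest way to locate the loss is to inject 50 pg of fresh standard, as lipoxin A4 degrades readily, in both targeted SIM and PRM. Weak SIM points to the source. Strong SIM suggests the signal is spread across fragments, so try summing 115, 217 and 235. If you need 2 pg routinely, the triple quad may remain the better instrument.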